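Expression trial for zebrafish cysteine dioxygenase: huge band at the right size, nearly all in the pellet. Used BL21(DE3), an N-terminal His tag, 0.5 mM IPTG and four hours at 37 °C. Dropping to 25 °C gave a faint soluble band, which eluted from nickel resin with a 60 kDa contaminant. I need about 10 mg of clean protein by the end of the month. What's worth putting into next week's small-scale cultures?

I'd put most of the effort into colder induction and a cleavable solubility tag. The 60 kDa band is probably GroEL, which suggests that even your soluble protein is struggling to fold.

Grow the current construct to an OD600 of 0.6, cool it to 16 to 18 °C before inducing, and leave it overnight. Compare 0.05 and 0.2 mM IPTG, each with and without 100 µM fresh ferrous ammonium sulfate, since the cofactor may help folding. Add one autoinduction culture at 18 °C for higher biomass.

Start cloning His-SUMO and His-MBP fusions now and test them the same way. MBP is usually the stronger solubilizer, while SUMO cleavage leaves a native N terminus. Judge by small nickel pulldowns, and check that the protein stays soluble and active after cleavage. Just 2 mg of clean protein per liter gets you there with six liters.

To shift GroEL, wash the loaded resin with 5 mM ATP, 10 mM magnesium chloride and 100 mM KCl, then finish with size exclusion, where its roughly 800 kDa complex separates easily from free CDO.

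If nothing looks better by the end of the week, try GroEL/GroES coexpression, and purify a liter from your best condition in parallel. A faint band may still deliver 10 mg with enough flasks.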